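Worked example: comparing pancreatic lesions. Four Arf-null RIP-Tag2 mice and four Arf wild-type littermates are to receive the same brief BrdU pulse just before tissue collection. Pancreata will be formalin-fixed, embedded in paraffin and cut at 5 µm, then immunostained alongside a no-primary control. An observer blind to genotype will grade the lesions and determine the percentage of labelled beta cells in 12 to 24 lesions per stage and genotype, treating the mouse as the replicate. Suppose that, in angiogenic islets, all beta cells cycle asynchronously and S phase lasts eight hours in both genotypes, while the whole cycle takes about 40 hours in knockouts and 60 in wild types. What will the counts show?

A brief pulse labels the cells that are in S phase at that moment. When all cells cycle asynchronously, the labelled fraction is approximately the duration of S phase divided by the duration of the whole cycle. That gives 8/40, or 20%, for knockouts and 8/60, or about 13%, for wild types. These are rough values, since a growing population contains an excess of young cells.

Could a marker confined to S phase miss the difference in proliferation? It could if S phase shortened in proportion to the cycle, or if faster cycling were offset by fewer cells taking part. Here S phase lasts eight hours in both genotypes and every cell is cycling, so the shorter cycle translates directly into more labelled cells. The individual values from the four mice per genotype will scatter around their group means.

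The counts in angiogenic islets should show **about 20% BrdU-positive beta cells in Arf-null mice and 13% in wild types, a roughly 1.5-fold increase**.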